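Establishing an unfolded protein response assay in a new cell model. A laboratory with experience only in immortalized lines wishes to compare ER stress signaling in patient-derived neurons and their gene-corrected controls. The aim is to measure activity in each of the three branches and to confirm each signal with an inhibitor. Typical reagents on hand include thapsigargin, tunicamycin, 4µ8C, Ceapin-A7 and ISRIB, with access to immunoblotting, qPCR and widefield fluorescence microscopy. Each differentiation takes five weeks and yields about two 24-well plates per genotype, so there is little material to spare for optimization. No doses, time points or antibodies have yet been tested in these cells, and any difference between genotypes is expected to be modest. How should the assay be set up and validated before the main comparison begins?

Use qPCR as the main readout, since one well can report on all three branches, and devote one differentiation to validation. First test primers, antibodies and inhibitors in a familiar human line to spare neurons.

Pair the readouts and inhibitors as follows:

- For IRE1, measure spliced relative to total XBP1, and block with 10 to 30 µM 4µ8C.
- For PERK, measure CHOP and TRIB3, supported by nuclear ATF4 staining in MAP2-positive cells, and block with 0.5 to 2 µM GSK2606414, a PERK inhibitor worth buying. ISRIB acts downstream of phospho-eIF2α and weakens under strong stress. In neurons it can also leave ATF4 and CHOP high while partly restoring translation. This varies between cultures and may not apply to yours, so test 200 nM ISRIB alongside. If ATF4 persists, check puromycin incorporation before calling ISRIB inactive.
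- For ATF6, measure HSPA5 and HERPUD1, and block with about 6 µM Ceapin-A7. Expect partial suppression because the branches share targets. Endogenous ATF6 blots are often unreliable.

On the first corrected plate, test vehicle and 10, 100 and 500 nM thapsigargin at 2, 6 and 16 hours in duplicate. Choose a roughly half-maximal dose with intact neurites, because saturation hides modest differences. Use the second plate for inhibitors, added an hour before stress, including inhibitor-only wells. Use the patient plates to check the range, reference gene stability and tunicamycin (0.5 to 5 µg/mL) as a second stressor.

Proceed once each branch is reproducibly induced and suppressed by its inhibitor. Compare genotypes side by side over at least three differentiations, counting each as one replicate, and check neuronal purity every time, since differing glial content can mimic a genotype effect.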